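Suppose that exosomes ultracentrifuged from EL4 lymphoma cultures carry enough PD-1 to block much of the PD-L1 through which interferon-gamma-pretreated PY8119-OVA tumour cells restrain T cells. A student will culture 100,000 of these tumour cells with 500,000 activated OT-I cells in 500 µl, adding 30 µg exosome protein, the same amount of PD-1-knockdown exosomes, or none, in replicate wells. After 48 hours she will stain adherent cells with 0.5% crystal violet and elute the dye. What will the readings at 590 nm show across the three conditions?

Crystal violet reports the biomass still attached after washing. OT-I cells and dead tumour cells largely wash away, so more killing means a lower reading at 590 nm. Interferon-gamma raises both antigen presentation and PD-L1 on the targets, allowing recognition while restraining the response. Exosomal PD-1 that occupies much of this PD-L1 should release the restraint, whereas knockdown exosomes should leave it mostly intact.

The preparation might itself kill tumour cells or slow their growth, since 60 µg/ml is a substantial dose and ultracentrifugation also pellets other material. However, the knockdown preparation comes from the same line and is added at the same dose, so general toxicity would lower both exosome readings together. To mimic a PD-1 effect, it would have to be comparable to T-cell killing and largely disappear on knockdown. Nothing here suggests that, and tumour cells given exosomes without T cells would readily confirm the point.

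A second consideration is that five activated T cells per target for 48 hours can kill extensively. This would hide the difference only if the wells without exosomes were already almost cleared. Given that PD-L1 meaningfully protects these targets, and that survivors keep dividing, partial survival is the more reasonable expectation, although strong killing could narrow the gap.

The wells with PD-1-bearing exosomes should therefore give the lowest absorbance, reflecting the greatest T-cell killing. The knockdown and no-exosome wells should read higher and close to each other, with the knockdown wells perhaps slightly lower because of residual PD-1.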